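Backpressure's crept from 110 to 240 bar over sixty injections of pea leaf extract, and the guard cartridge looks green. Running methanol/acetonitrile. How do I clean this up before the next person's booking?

The guard is almost certainly clogged with chlorophyll, lipids and fine leaf debris. Replace the cartridge and give the column a strong wash, allowing about 90 minutes. These flows assume a 150 × 4.6 mm C18, so use a fifth of them for a 2.1 mm column.

1. Stop the pump, let the pressure fall and remove the guard. Run your usual conditions. A pressure near 110 bar confirms the guard was responsible. If it stays high, remove the column too. High pressure without either points to the inline filter, needle seat or tubing.
2. Connect the column without the dirty guard, with the outlet going straight to waste. If you use any buffer salts, first flush with 10% methanol in water for 15 minutes.
3. Run methanol for 10 minutes at 1 mL/min, then isopropanol for 45 to 60 minutes at 0.3 to 0.4 mL/min. Isopropanol is viscous, so raise the flow gradually and watch the column's pressure limit. Make a few isopropanol injections to clean the injector as well.
4. Return to methanol, keeping the flow low until the pressure drops. Fit a new guard, flush it, reconnect the detector and equilibrate in mobile phase for 15 minutes.
5. Run a blank and a standard. Pressure within about 10% of normal, with the usual retention and peak shape, means you're done.

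If the column pressure remains high, its inlet frit is probably blocked. Backflush to waste at low flow if the manufacturer allows it, and replace the column if that fails. If time is short and the next person has their own column, just remove yours, flush the system and do the wash later.

For your next batch, spin extracts for 5 to 10 minutes at top speed or filter through 0.2 µm PTFE. Do this after any dilution or chilling, since both can precipitate lipids. Finish each batch with an isopropanol wash, and change the guard when pressure rises by about 20%.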